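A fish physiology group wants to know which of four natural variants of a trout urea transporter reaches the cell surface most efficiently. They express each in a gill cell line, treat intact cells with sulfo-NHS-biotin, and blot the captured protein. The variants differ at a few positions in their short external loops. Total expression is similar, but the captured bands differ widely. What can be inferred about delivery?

A molecule is captured only if it reaches the surface and presents a reactive amine. Therefore band intensity B is proportional to S × e, where S is surface abundance and e is labeling efficiency. For two variants:

B₁/B₂ = (S₁/S₂) × (e₁/e₂).

Bands compare delivery only when efficiencies are similar and appreciable. Loading and leakage controls measure neither efficiency. Loop substitutions could alter e by burying or salt-bridging a lysine, or moving it against the bilayer. So check each predicted structure for undisturbed, exposed lysines, and require a known surface version to label well above an ER-retained one.

Failing that, eliminate e by measuring position. Image mCherry-fused variants confocally with the membrane marker EGFP-CAAX, using constant thresholding rules. For each cell:

M = (marker intensity where both channels exceed threshold)/(all above-threshold marker intensity).

Compare means across independent transfections with both controls. Since optical overlap cannot prove insertion, confirm by blotting isolated plasma membranes, normalizing to Na/K-ATPase and checking ER contamination. M separates large differences, but fine ranking is unvalidated, so differences within replicate variation are ties.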